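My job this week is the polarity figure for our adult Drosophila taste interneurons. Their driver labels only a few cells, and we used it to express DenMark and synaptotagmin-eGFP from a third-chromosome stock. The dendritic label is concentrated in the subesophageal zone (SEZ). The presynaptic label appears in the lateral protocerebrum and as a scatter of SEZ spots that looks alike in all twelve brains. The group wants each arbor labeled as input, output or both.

Ordinarily I would call any arbor with both markers mixed, but that assumes all the green comes from my cells. This reporter can give aberrant green staining in the SEZ with unrelated drivers, which points to Gal4-independent expression. A clean driver cannot prevent that, and twelve brains with the same reporter could repeat the same error. The evidence is qualitative, and the cause and size are unknown, so I need to test our own stock.

Above all, I need reporter-only brains. I will cross the stock to flies without Gal4, stain the progeny alongside fresh experimental brains, and image everything with identical settings. Leaving out the primary antibody won't do, because that cannot reveal unwanted GFP expression.

While the cross develops, I will pull up any images of unrelated drivers crossed to this stock. A green SEZ pattern that recurs among them is suspected background.

I will also map my cells separately with a membrane marker, ideally in single-cell clones, and check whether the spots follow their branches. That needs single optical sections, because projections can superimpose unrelated fibers.

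A spot will count only if it follows those branches and is absent from, or clearly brighter than, the same place in the controls. Variation among control brains will set my threshold, and the protocerebrum gets the same check. I won't simply erase the SEZ, since real terminals can sit amid background. If doubt remains, I will use tagged Bruchpilot-short with its own driverless control.

For now I will write, "Labeling suggests input in the SEZ and output in the lateral protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly." If the controls reproduce the pattern, the legend will identify it as background, leaving local output unproven but possible. If they are blank there, I can drop this concern.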